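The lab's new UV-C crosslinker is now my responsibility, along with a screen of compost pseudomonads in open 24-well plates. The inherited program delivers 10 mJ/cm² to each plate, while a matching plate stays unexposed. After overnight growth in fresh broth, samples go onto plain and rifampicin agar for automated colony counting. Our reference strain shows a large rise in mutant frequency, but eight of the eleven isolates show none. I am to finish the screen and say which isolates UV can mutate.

The natural first move is to add replicate wells and rerun the program, since the reference works. But 10 mJ/cm² is 100 J/m², enough to hide a response in sensitive pseudomonads. The likely reason is that too few mutants survive, while the remaining cells still fill the well overnight. Extra wells would repeat that bias, and the reference may simply be hardier.

What I need most is lower exposures. I will distribute independent mid-exponential cultures among plates receiving 0, 0.2, 0.5, 1, 2 and 10 mJ/cm², with identical medium, density and depth. A radiometer will tell me whether the crosslinker can deliver such small amounts or needs attenuating. Strains with and without Pol V go on every plate.

I will sample for survival straight away, regrow in darkness, and calculate resistant cells per viable cell. Induction is the exposed median divided by the unexposed median at each setting.

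These settings rest on few strains, so I will go lower if the smallest responds best or still kills heavily. Meanwhile, those eight isolates are inconclusive.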